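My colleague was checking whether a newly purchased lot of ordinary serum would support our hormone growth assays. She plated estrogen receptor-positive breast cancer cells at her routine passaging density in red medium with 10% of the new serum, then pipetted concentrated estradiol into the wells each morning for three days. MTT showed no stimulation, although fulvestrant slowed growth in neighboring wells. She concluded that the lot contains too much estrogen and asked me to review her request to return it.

I would hold the request, because her plate cannot establish that the serum is at fault. Medium with 10% serum typically has only around 7 pM estradiol, and the dye has little effect. Inhibition by fulvestrant suggests that receptor activity supports growth, but it does not show that the receptor is saturated.

The weak point is that the original medium never left the wells. These cells condition it with growth-promoting factors that suppress their estradiol response. Her morning additions left those factors in place, as a larger dose or a top-up would have done.

She should start again near 10,000 cells/mL. The following day, and every 24 hours afterward, she should draw off all the liquid and promptly replace it with warm medium containing 1 nM estradiol or solvent alone. Unchanged wells should run alongside, with each schedule scored as (treated − blank)/(its own vehicle − blank) and checked by counts.

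Since this explanation rests on few cell lines, she can test it by adding one-fifth volume of filtered three-day conditioned medium at each change, compared with fresh medium.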